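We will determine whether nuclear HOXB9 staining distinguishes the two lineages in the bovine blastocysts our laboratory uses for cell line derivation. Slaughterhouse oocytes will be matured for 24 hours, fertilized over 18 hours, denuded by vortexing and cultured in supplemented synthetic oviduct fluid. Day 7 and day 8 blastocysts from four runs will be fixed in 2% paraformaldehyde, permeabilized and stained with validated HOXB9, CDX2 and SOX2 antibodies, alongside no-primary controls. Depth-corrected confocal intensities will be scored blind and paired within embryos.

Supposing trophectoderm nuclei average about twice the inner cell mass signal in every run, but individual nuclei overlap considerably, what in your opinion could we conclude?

Let's start with what this kind of staining assumes. It was largely worked out on mouse blastocysts, which are small, have well separated lineages and can be flushed straight from the uterus. Ours have spent a week in artificial medium, so could culture have changed HOXB9? It could, perhaps enough to matter if we were describing development in the cow. But we are asking about the blastocysts we use to derive cell lines, and those are these very cultured embryos. Any culture effect is part of the material we want to describe.

Next, we rely on seeing inside the embryo, and bovine blastocysts are larger. Could the inner cell mass simply look dimmer? We would need to lose half its signal after depth correction. Poor antibody access could contribute, but that much loss is unlikely in lightly fixed, permeabilized blastocysts, and clear SOX2 staining in deep nuclei would argue against it.

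We also rely on the markers to sort the cells. OCT4 would be troublesome because it persists in bovine trophectoderm, but CDX2 and SOX2 separate the lineages reasonably well by days 7 and 8. A few misassigned nuclei would tend to shrink the difference.

So we can conclude that nuclear HOXB9 staining is reproducibly about twice as strong in trophectoderm as in inner cell mass in our in vitro blastocysts. It distinguishes the lineages on average, but the overlap means we cannot reliably assign an individual nucleus from HOXB9 alone. For that we still need CDX2 and SOX2.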